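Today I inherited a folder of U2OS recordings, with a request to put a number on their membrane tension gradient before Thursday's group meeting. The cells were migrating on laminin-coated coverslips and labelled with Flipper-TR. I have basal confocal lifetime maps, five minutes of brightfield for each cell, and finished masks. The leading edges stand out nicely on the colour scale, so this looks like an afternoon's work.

If I boxed those striking edges and subtracted the cell middle, I might report double the real effect. The last 1–2 µm would stand out even with actin frozen. It seems to include free membrane, which runs about 0.25 ns above membrane stuck to glass. What I want is the gentle decline behind it, worth only around 0.2 ns altogether.

I'll start with the rears, picked from the brightfield movies, because they show the rim without protrusion. After binning lifetime every 0.5 µm by distance d from the mask boundary, I'll see where their pooled profile settles. My starting guess is 2–3 µm, and that much comes off the fronts too.

Then I'll fit τ(d) = a − G·d to each front, from the cutoff to 11 µm, unless the pooled curve flattens earlier. Thursday's slide will show G in ns/µm.

The window is only a rule of thumb, so I'll refit starting 1 µm deeper. If G drops noticeably, I probably left some rim in. The same fit at the rear should come out almost flat.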